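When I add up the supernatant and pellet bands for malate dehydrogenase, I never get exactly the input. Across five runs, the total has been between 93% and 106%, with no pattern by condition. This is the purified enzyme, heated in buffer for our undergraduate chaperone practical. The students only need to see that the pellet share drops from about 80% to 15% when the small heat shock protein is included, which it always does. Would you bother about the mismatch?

No, I wouldn't. Recovery of 93% to 106% is very good for a pelleting assay read from gel bands. Pipetting, staining and background subtraction easily account for that much scatter, and your totals fall on both sides of 100% with no pattern by condition. A drop from 80% to 15% is far larger than the error, so the practical is ready to use.

Have the students calculate the pellet share as pellet divided by the sum of pellet and supernatant, so that the two shares always add up to 100%. They can then compare that sum with the input as a separate recovery check.

Expect wider scatter in their hands. I'd say in the handout that roughly 80% to 120% is acceptable, and give your own range as an example of normal measurement variation. It also helps to have them spin with the tube hinges facing outward, so they know where the pellet is even when they can't see it.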